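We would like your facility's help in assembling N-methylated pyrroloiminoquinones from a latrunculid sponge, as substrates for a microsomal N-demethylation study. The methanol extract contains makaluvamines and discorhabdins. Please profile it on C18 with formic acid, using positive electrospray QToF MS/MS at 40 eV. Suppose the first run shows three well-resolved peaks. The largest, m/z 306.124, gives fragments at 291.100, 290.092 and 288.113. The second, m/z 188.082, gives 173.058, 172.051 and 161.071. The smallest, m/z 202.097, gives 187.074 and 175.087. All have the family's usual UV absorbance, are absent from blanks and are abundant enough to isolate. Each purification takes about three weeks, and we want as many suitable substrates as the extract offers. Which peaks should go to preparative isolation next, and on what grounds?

All three ions lose about 15.023, which matches a methyl radical and is clearly distinct from NH at 15.011. It is tempting to call all three N-methylated, but first we should see whether each formula has room for that group.

The ion at 188.082 fits C10H10N3O+. The tricyclic pyrroloiminoquinone skeleton itself needs ten carbons, so this fits the bare amino-substituted core, makaluvamine I, with no carbon left for a methyl substituent. Yet it loses methyl. If the family assignment is right, as its UV absorbance suggests, that carbon must come from the skeleton.

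The collision energy offers an explanation. At very low energy, these conjugated ions would barely fragment. With more, an existing methyl group could leave, and with more still, hydrogen shifts and ring cleavage could generate methyl from the ring methylenes. For these ions, 40 eV appears to be high enough that methyl loss no longer identifies N-methylation. The accompanying methane losses are no more specific.

Now 306.124 fits C18H16N3O2+. Ten core carbons plus eight from a tyramine-derived unit account for all eighteen, as in makaluvamine M or a discorhabdin-type skeleton. An unusual methylated structure with a seven-carbon substituent is conceivable, but the only support is the loss we have just found unreliable. Water loss and a large peak add nothing on that point.

The ion at 202.097 fits C11H12N3O+, one CH2 above the bare core, as expected for the N-methylated isomers makaluvamine A and C. A methoxy group is unlikely because the only oxygen belongs to the iminoquinone carbonyl. Methylation on carbon remains possible, though less likely in this family. Clean blanks argue against contamination, and separate retention times argue against the smaller ions being source fragments of the largest. Its low abundance is no obstacle, since there is enough to isolate.

I would send only the 202.097 peak to preparative isolation, then confirm the methyl's attachment by NMR, including HMBC, before the microsomal work. I am quite sure about excluding 188, and reasonably confident about excluding 306 and choosing 202. Purifying the other two would probably cost six weeks without adding a substrate.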